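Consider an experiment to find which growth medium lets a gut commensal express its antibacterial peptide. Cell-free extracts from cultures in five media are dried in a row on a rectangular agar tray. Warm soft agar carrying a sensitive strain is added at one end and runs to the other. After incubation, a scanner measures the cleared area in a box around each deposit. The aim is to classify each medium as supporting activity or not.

Start from what the scanner detects, which is wherever enough inhibitor was present to stop growth. Assigning a box to its deposit assumes that material moved only by local diffusion.

Now suppose the peptide penetrates agar poorly. Some remains on the surface, and the next event is a flow of liquid along the row. That flow can pick up peptide and leave it elsewhere as the agar sets. For any box, therefore:

Final amount = amount deposited − amount carried out + amount carried in.

Both transport terms are unknown. It follows that an inactive extract can have a cleared box, and that streaks or remote islands outside every box can be true activity.

To remove contributions from other extracts, test each on a separate tray, with a solvent-only tray as a control, and accept reproducible clearing anywhere. To remove the flow as well, let the overlay solidify first, then apply about 5 µl of each serial dilution and compare endpoints.

This transport is inferred and its range is unmeasured, so no safe spacing can be derived. Check it by reversing the pour, which should reverse the streaks.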